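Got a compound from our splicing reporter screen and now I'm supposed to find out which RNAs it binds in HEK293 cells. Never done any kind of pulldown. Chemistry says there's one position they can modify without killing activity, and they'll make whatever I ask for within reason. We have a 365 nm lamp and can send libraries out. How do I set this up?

I'd use photoaffinity capture and sequencing (Chem-CLIP). Ask for a short linker carrying a diazirine and a terminal alkyne at that position, plus controls with the same tag on an inactive analogue and with no ligand at all. Click the capture tag on after crosslinking, even though you'll lose some RNA, because a preinstalled desthiobiotin or its linker may bind RNA weakly and raise background. First confirm that the probe still works in your reporter.

Treat one 10 cm dish per sample near the reporter EC50 for about an hour. In triplicate, run probe, probe plus 20-fold excess parent (solubility permitting), and control probes, with DMSO and no-UV checks. Rinse with cold PBS and irradiate on ice, lids off, for 5 to 10 minutes.

Extract with TRIzol and treat with DNase. Click 10 to 20 µg RNA with 100 µM biotin azide, 0.5 mM copper sulfate, 2.5 mM THPTA and 5 mM fresh ascorbate for 30 minutes at room temperature. Remove free biotin on a column, fragment to 100 to 200 nucleotides, and save 5% as input. Capture on magnetic streptavidin beads, wash with high salt and urea, and elute in hot formamide with EDTA.

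Request low-input, random-primed libraries with rRNA depletion and without poly(A) selection, since your target may be intronic. Look for regions enriched over input and controls that the parent competes away.

Before sequencing, pilot with a biotin dot blot and qPCR for the reporter and two unrelated transcripts. If nothing competes, consider a protein target, which the same probe can capture for proteomics.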